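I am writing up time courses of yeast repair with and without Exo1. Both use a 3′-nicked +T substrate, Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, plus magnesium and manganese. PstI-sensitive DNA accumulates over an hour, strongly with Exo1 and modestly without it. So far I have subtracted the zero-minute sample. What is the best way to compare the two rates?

Your slower curve is the more vulnerable one. Mlh1-Pms1 nicks accumulate during incubation, and any within roughly five nucleotides of the extra T can mimic repair, because PstI cuts the opposing, insertion-free strand anyway. Time zero precedes those nicks.

Run a parallel time course for each condition with no polymerase, changing nothing else and retaining Msh2-Msh6. You need both because Exo1 can widen nicks into uncuttable gaps, lowering its own background.

For each linearized, PstI-digested sample, divide fragment signal by fragment plus full-length signal and multiply by 100. Subtract the matching polymerase-free time point and compare the early slopes. Show the uncorrected curves and backgrounds as well, since some molecules scored as background might have been repaired had polymerase been present. Verify once that a nuclease-dead Mlh1-Pms1 eliminates that background.

Finally, ask whether each corrected signal disappears with the mispair-binding mutant Msh2-Msh6(F337A). Whatever survives may reflect displacement or nonspecific excision. Do not subtract a reaction missing Msh2-Msh6 altogether, as that can free polymerase δ to displace strands and overstate background.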